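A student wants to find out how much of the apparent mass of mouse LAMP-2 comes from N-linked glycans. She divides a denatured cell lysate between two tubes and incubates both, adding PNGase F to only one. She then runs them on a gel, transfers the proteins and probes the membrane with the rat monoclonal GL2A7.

Question 1: What should she expect in each lane?

Answer: The enzyme-free lane should show a broad band around 100-110 kDa, and the digested lane will probably be blank. Predicting a visible band at 40-50 kDa assumes that the antibody still binds, and this clone is liable to lose recognition after PNGase F.

Question 2: What must she change to get her measurement?

Answer: She needs an antibody with demonstrated binding to deglycosylated LAMP-2. One directed at the cytoplasmic tail of the appropriate isoform is worth testing, since that region has no glycans. Subtracting the digested band's apparent mass from the untreated band's then estimates the N-glycan contribution.

Question 3: Results with GL2A7 differ among laboratories. How can she establish what happens in her own samples?

Answer: She should probe both reactions with GL2A7, the second LAMP-2 antibody and a digestion-tolerant control, such as C54H11 against LAMP-1. If GL2A7 alone fails, and only in the digest, recognition was lost. If her enzyme-free sample also lacks signal, she should suspect handling or protein breakdown.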